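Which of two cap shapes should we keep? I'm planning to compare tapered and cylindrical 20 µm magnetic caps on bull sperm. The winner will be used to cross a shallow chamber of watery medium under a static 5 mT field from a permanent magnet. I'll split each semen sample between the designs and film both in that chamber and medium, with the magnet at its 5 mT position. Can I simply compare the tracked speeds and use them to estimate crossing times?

Yes. Speeds mislead when capped sperm are filmed without the field they will work in, or when only one group has a magnet. A static 5–10 mT field makes capped bull sperm roughly 1.6 times as fast along their paths, so such a mismatch matters. You will film both designs at the working 5 mT, in the working chamber and medium. Whatever the field does for each shape will already be in its measurements.

An ordinary comparison will do:

1. Prepare the two halves of each sample alike, and keep them at the temperature you will use for crossings.

2. Alternate the order of filming so that one design does not always get older cells. Decide beforehand how to treat stuck or immotile swimmers, and count them for each design.

3. Use the same camera settings throughout. Three seconds at 500 frames per second is workable, with positions smoothed over about 0.1 seconds.

4. Divide each smoothed track's length by its duration to get path speed. Use that number as it stands, since multiplying it by 1.6 would count the field's contribution twice.

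5. Also calculate how far each swimmer advances toward the destination per second. Divide the crossing distance by this rate to estimate travel time. A cap that produces fast, meandering tracks can lose to a slower one that holds its course.

6. Summarize each design within each semen sample, then look at the paired differences and their confidence interval. Cells from one sample do not count as independent preparations.

Keep the shape that gives consistently shorter crossing times, and plan your runs from its measured progress. If the two are too close to matter, choose the one that is easier to make and load.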